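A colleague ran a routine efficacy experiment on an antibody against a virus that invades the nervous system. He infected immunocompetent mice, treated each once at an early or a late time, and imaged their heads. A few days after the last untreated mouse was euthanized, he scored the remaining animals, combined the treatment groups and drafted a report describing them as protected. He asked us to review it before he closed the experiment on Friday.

Cancel Friday's termination and follow the survivors for months, with humane endpoints in place. A single dose sometimes only defers illness, even with normal immunity. Rebound can begin two to three weeks after treatment, and fatal disease can arrive more than two months after infection. Ending now could count future deaths as successes.

Our review also asked him to separate the dosing groups and confirm that they bracket neural invasion. Earlier treatment is usually better, and contrary evidence is sparse. Because findings are inconsistent across laboratories, he should verify lasting benefit at each time.

His scans should continue and extend to the spine and inoculation site, where virus can persist while the head looks clear. He should also measure half-life and plot the antibody remaining, 0.5^(days since dosing/half-life), alongside them.

For the repeat, we recommended treated mice lacking adaptive immunity to measure delay, plus an equally neutralizing, Fc-disabled comparator. Apparent cures need quantitative RT-PCR. For now, his draft can claim only that treated mice outlived controls.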